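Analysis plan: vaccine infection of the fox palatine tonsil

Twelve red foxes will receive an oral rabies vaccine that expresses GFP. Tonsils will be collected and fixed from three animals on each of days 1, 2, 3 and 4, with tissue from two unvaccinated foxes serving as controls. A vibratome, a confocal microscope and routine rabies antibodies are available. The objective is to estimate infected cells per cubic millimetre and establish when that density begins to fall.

The natural first choice would be to count green cells, perhaps requiring nucleoprotein (N) staining as confirmation. Both rules selectively undercount later days. The markers agree on day 1, but from day 2 N accumulates while some strongly stained cells show no GFP. Either rule could therefore produce a false decline. We will define infection by N and treat GFP as a secondary attribute.

1. We will cut systematically spaced slices about 150 µm thick, preserving the surface epithelium where the foci lie.
2. Slices will receive rabbit anti-N, an Alexa 568 secondary and Hoechst. Any clearing treatment will first be checked for GFP preservation.
3. Foci will be located on tiled N overviews, because selecting fields by GFP would restore the bias.
4. Stacks will be acquired sequentially at 405, 488 and 561 nm, at a resolution that shows inclusions.
5. A nucleated cell will count as infected when its cytoplasmic N exceeds a threshold fixed from unvaccinated and secondary-only controls.
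6. GFP will be read afterward, giving double-positive, N-only and GFP-only totals for each animal and day.
7. N-only cells will be inspected for cytoplasmic inclusions, with debris and purely phagosomal signal flagged. GFP-only cells will be reviewed for autofluorescence or poor antibody penetration.
8. Density will equal (double-positive + N-only cells) / surveyed volume, including regions without foci.

We will plot N density, GFP density and the fraction of N-positive cells lacking GFP against day. Evidence for the divergence is qualitative and rests on few animals, so this fraction must be measured at each time point. Falling GFP with steady N will be read as probable reporter loss.

Because N can persist, we will not claim productive infection without independent evidence. Negative slices will not be taken as proof of failed vaccination.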